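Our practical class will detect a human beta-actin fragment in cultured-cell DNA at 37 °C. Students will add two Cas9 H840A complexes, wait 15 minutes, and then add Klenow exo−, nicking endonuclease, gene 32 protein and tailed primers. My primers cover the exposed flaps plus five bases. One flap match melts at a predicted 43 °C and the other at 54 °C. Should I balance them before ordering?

Both flap values are fine, so put your effort into those five extra bases. Extend each primer's 3′ end along the template until the portion past the flap, scored alone by the nearest-neighbor method, melts above 50 °C. This empirical target generally takes 15–25 bases.

Klenow apparently cannot get past the opposite Cas9, so its first product is missing the other flap sequence. The returning primer must attach entirely through that extra portion. Five bases will not hold, especially with gene 32 protein present, and balancing the flaps would not make the reaction exponential.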